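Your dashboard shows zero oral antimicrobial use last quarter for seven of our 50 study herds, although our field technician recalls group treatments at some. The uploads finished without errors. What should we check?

My best bet is that the oral treatments never reached the uploaded files. Medicated feed is often billed by the mill, premixes sold directly by the veterinarian won't be on mill invoices, and water medication may come from a different supplier than injectables. A clean upload only shows that the file was accepted.

Get a product and approximate date from your technician for two or three treatments, and follow each from farm record to uploaded file to dashboard. Where it disappears tells you the cause.

1. If it is absent from the file, look for a missing supplier or group treatments recorded on separate pen sheets. Obtain those records, and check whether the seven herds share a mill, veterinarian or software package.
2. If it is present but uncounted, check for unmatched product codes or a blank or incorrect route. Correct the mapping and reprocess.
3. If it is recognized but calculates to zero, check concentration, units, animal numbers and weights.
4. If it appears in an earlier quarter, the farm probably used stock bought previously. Allocate it by treatment date where you can, using the same rule for all herds.

If the trail runs out, ask the herd veterinarian for prescriptions and the farmer for delivery tags. Some zeros may be real, but mark all seven as unverified until confirmed. Include veterinary sales in that check, since farmers may forget a brief group treatment. Check a few herds with nonzero totals too, since the same fault could be undercounting them.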